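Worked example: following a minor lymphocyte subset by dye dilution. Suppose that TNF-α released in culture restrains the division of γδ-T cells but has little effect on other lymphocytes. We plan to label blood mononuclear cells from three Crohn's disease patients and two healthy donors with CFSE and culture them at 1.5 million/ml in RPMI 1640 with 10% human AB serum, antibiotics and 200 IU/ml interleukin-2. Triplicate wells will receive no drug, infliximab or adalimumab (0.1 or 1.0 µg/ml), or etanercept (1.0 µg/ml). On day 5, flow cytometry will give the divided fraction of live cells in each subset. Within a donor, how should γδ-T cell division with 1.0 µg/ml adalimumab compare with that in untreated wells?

The measurement begins with CFSE bound to cellular proteins. Some label is lost early without division, but this affects all wells alike, and each division then halves what remains. Interleukin-2 at 200 IU/ml should drive some γδ-T cells to divide within five days. Daughters that become too dim to resolve into generations still count as divided, provided they retain their subset markers.

The TNF-α restraining them comes from monocytes and activated lymphocytes and accumulates in the medium. Adalimumab at 1.0 µg/ml is about 7 nM, whereas even a generous rough estimate of a few ng/ml TNF-α is below 0.1 nM. Neutralization should therefore persist throughout the culture.

The antibody could also engage Fc receptors and stimulate cells independently of TNF-α. However, 10% human serum supplies roughly 1 mg/ml IgG, a thousand times the drug concentration. To matter, adalimumab would need a potent activity that this background lacks, which is unlikely for a soluble human IgG1.

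Finally, dead cells are left out of the count. Adalimumab bound to membrane TNF-α could promote killing of activated cells, but this would have to remove enough dividing γδ-T cells to cancel their release from inhibition. Membrane TNF-α is rapidly shed and serum IgG competes for Fc receptors, so such losses should be small. Because the fraction is calculated within the γδ gate, other subsets do not dilute it.

Within a donor, 1.0 µg/ml adalimumab should therefore give a higher divided fraction of γδ-T cells than no drug, with little change in other lymphocytes. The size of the increase will vary with the donor's TNF-α production.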